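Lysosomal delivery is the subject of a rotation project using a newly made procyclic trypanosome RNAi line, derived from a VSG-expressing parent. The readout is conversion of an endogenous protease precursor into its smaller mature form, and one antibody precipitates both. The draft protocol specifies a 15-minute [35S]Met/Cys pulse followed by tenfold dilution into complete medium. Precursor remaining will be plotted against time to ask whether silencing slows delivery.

**1. Why might this protocol overestimate the delivery time?**

Some lines with this background continue making labeled protein for up to half an hour after dilution. New precursor offsets the precursor being processed, and the starting band is too faint to be a fair reference. With 20% additional label, reaching half the starting intensity takes roughly 25% longer. Using the peak as the reference is a poor repair, since processing has begun before the peak. Endogenous proteins are reportedly affected as well as VSG, but support is slight and the cause is untested.

**2. What should be done before the main experiment?**

Run short chases of induced and uninduced cells, with and without cycloheximide, collecting at 0, 5, 10, 20 and 30 minutes. Try final concentrations of 10–100 µg/mL, a range that needs confirming in these cells. Add the precursor and mature signals, allowing for labeled residues removed during processing, and check the medium for escaped protein. A sustained increase without drug means that labeling continues, so adopt the lowest dose that abolishes it. A level total means that the draft protocol is adequate. A decrease points to degradation or incomplete recovery.

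**3. If the total increases, how is a reliable half-time obtained?**

Mix cycloheximide into prewarmed complete medium ahead of time so that it acts as the chase begins. Pulse at 10⁸ cells/mL, add nine volumes of that medium, mix, and put the first aliquot straight on ice. Handle silenced and control cells identically. Sample for about four hours, closely at first, confirming that precursor declines without an initial bump while mature enzyme accumulates.

Fit F(t) = exp(−kt) to the precursor fractions from three biological replicates and give ln(2)/k with its confidence interval. Values longer than the chase are poorly determined. Finally, compare late decay in treated and untreated cells, because a translation block could influence delivery.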